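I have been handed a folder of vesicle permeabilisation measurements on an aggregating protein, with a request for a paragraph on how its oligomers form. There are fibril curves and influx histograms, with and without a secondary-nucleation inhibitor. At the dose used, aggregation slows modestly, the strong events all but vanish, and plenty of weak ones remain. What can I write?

That loss looks too large for such modest slowing. The inhibitor might be disarming finished oligomers, so I'll add it to preformed material and recount both classes. The strong ones could even be primary, and the weak ones secondary.

For each class, I need three answers. Does it rise with fibril mass or well before? Does it dominate once about 2% seeds remove the lag? Does an unrelated secondary-nucleation inhibitor reduce it? Tracking fibrils, dominating and declining would together indicate secondary origin, and the opposite primary. Until then, I'll write only that activity fell and its source is unknown.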